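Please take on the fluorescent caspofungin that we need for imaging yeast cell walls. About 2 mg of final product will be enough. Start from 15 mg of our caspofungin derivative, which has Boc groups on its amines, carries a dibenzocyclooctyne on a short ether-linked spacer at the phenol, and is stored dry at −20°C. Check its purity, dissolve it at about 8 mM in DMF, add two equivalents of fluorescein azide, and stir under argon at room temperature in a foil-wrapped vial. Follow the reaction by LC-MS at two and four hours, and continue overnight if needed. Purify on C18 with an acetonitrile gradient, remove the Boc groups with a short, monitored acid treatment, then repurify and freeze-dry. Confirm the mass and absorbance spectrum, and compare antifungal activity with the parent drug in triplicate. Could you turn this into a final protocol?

The step I would most expect to cause trouble is the acid treatment, because dibenzocyclooctyne can rearrange in strong acid. Here, though, the click comes first, so the acid meets only a much sturdier triazole, and fluorescein tolerates brief exposure. Caspofungin's aminal and benzylic alcohol could suffer with prolonged treatment, but keeping it short and monitored already addresses that.

The click needs an intact alkyne and partners that stay dissolved. Dry storage at −20°C and the opening purity check cover the first, while DMF should keep the lipid tail from aggregating as it might in water. There is no copper for the peptide to bind, and at 8 mM I expect the reaction to finish within hours. Two product peaks of identical mass would most likely be triazole regioisomers, both usable for imaging.

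Quantity does not worry me much. Taking the starting mass as roughly 1,750, I have about 8.6 µmol, or some 16 mg of product in theory, so I need only about 12% through both purifications. The bulky label could weaken target binding, which I cannot predict, but the comparison with the parent drug should reveal that.

I will go ahead as written. After checking purity, I will dissolve the 15 mg in about 1.1 mL of DMF, add two equivalents of fluorescein azide (about 17 µmol), and stir under argon at room temperature in foil. I will run LC-MS at two and four hours, continuing overnight if alkyne remains, then purify on C18 with an acetonitrile gradient and dry the product fractions. I will remove the Boc groups with acid, stopping as soon as LC-MS shows complete deprotection, then repurify and freeze-dry. Finally, I will confirm the mass and absorbance spectrum and compare antifungal activity with caspofungin in triplicate.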